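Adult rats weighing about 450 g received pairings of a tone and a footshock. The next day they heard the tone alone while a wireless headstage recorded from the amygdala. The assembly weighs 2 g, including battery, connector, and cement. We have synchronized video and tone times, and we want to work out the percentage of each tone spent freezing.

The usual approach thresholds video motion, and its flaw is that all stillness counts. Pixels stop changing when movement stops, so measured stillness equals freezing plus rest. A mouse that props a heavy transmitter on the floor adds rest that even observers cannot distinguish from freezing.

Here the load is 2/450, under half a percent of body weight, so that extra term drops out. Calibrate the threshold against hand scoring, and calculate percent freezing as 100 × time in immobile bouts / tone duration. Compare this with the baseline before the first tone.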